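When you qualify extracellular vesicle (EV) preparations by blotting for one tetraspanin, the right marker can depend on how the cells were stimulated. This is known in seven-day cultures of splenic B cells from mice carrying a CD63-emGFP reporter switched on by Cγ1-Cre. With IL-4 alone, western blots of the EV pellet reliably detect CD9, but not CD81 or CD63. With lipopolysaccharide (LPS) plus IL-4, all three are strong. Treating the three as interchangeable could therefore make you discard an IL-4-only preparation for lacking a marker that this condition does not reliably show.

The blots differ because of the stimulus. For CD63, part of the reason is probably that LPS plus IL-4 induces the reporter more efficiently. The stimulus might also change how EVs form and what is sorted into them. Alternatively, IL-4-only cultures might release few EVs, with CD9 showing through a more sensitive antibody or coming from serum or debris. A CD9 band alone therefore does not prove that you have B-cell EVs.

Blot IL-4-only preparations for CD9, and check the choice once in a pilot:

1. Incubate IL-4-only cultures (10 ng/mL), cultures with the same IL-4 plus 3 µg/mL LPS, and cell-free medium together for seven days, all with 10% exosome-depleted serum. Pellet cleared medium at 118,000 × g for 70 minutes at 4 °C.
2. Load 10 µg of EV protein per lane under non-reducing conditions, beside a blank pelleted from the same volume of medium as the IL-4-only lane.
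3. Probe for CD9 (Cell Signaling 98327S, 1:1000), CD81 and CD63.
4. Read the IL-4-only lane against the controls. CD9 clearly above the blank supports using it, though it does not exclude cell debris. Similar CD9 in the blank means it cannot qualify the preparation. If CD81 or CD63 appears above the blank, that marker also works in your system. If a marker is missing from the LPS plus IL-4 lane too, check its antibody, although missing CD63 may just mean that your cells lack the reporter.

Don't assume that the pattern carries over to wild-type mice (especially for CD63), human cells, or other stimuli, culture lengths, antibodies or isolation methods.

In these reporter cultures, any of the three markers serves with LPS plus IL-4, and either CD9 or CD81 serves with LPS alone, where CD63 is much weaker.

If you can blot only one marker from IL-4-only cultures, choose CD9 and run a medium blank beside it. Do not reject the preparation just because CD81 or CD63 is missing.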